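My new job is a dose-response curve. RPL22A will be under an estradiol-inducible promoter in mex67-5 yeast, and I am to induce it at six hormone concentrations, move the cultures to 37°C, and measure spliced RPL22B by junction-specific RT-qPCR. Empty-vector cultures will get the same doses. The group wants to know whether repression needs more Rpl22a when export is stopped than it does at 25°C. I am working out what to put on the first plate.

The top of the curve matters most. At 37°C the export block takes away spliced RPL22B with no help from Rpl22a. If I start near the assay's floor, every dose will look the same, and I could mistake that for insensitivity.

Not every lab sees the same thing, so plate one will be empty-vector RNA from before and after the shift, plus a dilution series to locate my floor. With room for a severalfold decrease, I can titrate in this strain.

Without that room, I'll bring in mex67-5 rrp6Δ and both single mutants, because removing Rrp6 makes the repression measurable again. I must see the baseline go up and the highest RPL22A dose bring it down. If I don't, I'll try less time at 37°C.

I'll pilot 15, 30, 60 and 120 minutes, looking for ample spliced RNA after the old cytoplasmic pool has mostly decayed. Then I'll plot 1 − S(construct)/S(empty vector) against dose, with S as normalised spliced RNA, and compare the two temperatures within whichever strain passed.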